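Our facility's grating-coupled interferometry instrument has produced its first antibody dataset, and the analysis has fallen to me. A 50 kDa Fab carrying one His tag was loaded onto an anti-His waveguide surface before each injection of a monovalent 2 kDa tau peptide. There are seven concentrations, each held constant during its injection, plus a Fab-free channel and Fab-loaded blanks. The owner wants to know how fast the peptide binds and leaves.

The optics differ from SPR, but the signal still follows surface mass, and the Fab still hangs by one tag. Antigen binding can apparently release Fab held that way. The blanks never meet antigen, so that extra loss survives subtraction. Here, losing one Fab in a hundred removes about a quarter of the maximum peptide response. A global model would treat that as binding kinetics, probably making kd too fast and distorting ka.

First I'll subtract the Fab-free channel and the blanks, and confirm that peptide doesn't bind the reference. Then I'll look for curves that crest and fall during injection or undershoot afterward, more so at higher concentrations. Without those signs, I can fit globally as usual.

With them, my key move is to split the phases. I'll retain association only as far as the plateau and fit R = Req × (1 − exp(−kobs × t)). The line kobs = ka × C + intercept, with C in molar units, supplies ka.

For the wash, I'll set time zero at the end of injection and use R = A × exp(−kd × t) + offset. The offset must be free to fall below zero, since the surface now holds less Fab. Dividing kd by ka gives KD. Should the rates be too fast to resolve, I'll fit the plateau heights before any decline to Req = Rmax × C/(KD + C) and quote KD alone.

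The release mechanism is uncertain, and this analysis hasn't been independently confirmed. I'll therefore check that kobs is linear, its intercept agrees with kd, and kd doesn't climb with concentration. I'll also move the windows and remove the top concentration. A constant offset only approximates ongoing loss, so wandering estimates or bowed residuals mean rerunning with a firmer anchor, such as biotin. The owner will get a list of exclusions and a statement that these values describe a Fab on anti-His capture.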